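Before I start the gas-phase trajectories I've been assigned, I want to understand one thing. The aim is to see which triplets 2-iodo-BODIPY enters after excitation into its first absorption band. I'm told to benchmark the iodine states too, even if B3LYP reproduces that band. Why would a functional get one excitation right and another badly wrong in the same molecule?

The reason is charge transfer. The bright singlets are local ring excitations, whereas the (n,π*) states move an electron from iodine to the ring. With little exact exchange, B3LYP puts the latter over 1 eV too low, and the absorption band cannot reveal this. Yet these states and the C–I σ* states carry the strong spin–orbit coupling. I'll therefore benchmark both kinds alongside the bright singlets against ADC(2), matching by character. My trajectories will use Tamm–Dancoff BHLYP-D3, which removes most of that energy error, with S0–S6 and T1–T10.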